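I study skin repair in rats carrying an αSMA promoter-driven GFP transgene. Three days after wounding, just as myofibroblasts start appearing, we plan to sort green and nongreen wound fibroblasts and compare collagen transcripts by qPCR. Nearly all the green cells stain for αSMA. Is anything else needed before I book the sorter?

You also need the reverse measurement: what fraction of αSMA-positive fibroblasts are green? A reporter can trail a newly appearing protein. In early mouse infarcts, green cells can be mostly genuine while about four fifths of myofibroblasts remain dark, spoiling the negative comparator. Your rats may behave differently, so co-stain day 3 wounds. Use GFP if agreement exceeds roughly 90% both ways and under a tenth of nongreen fibroblasts contain αSMA. Otherwise, sort fixed cells by αSMA antibody after checking RNA recovery, or choose a later day that passes the same test.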